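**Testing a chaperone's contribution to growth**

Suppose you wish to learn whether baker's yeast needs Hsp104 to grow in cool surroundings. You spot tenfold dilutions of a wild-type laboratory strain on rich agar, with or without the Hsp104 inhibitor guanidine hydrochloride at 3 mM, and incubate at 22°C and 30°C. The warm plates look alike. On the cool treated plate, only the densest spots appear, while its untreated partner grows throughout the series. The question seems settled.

These plates cannot answer it. Guanidine has effects beyond Hsp104, and its toxicity rises sharply in the cold, especially for diluted cells. Spot an hsp104 deletion beside wild type at 22°C without drug, and credit Hsp104 only if the deletion reproduces the defect. If you need the inhibitor at 22°C, no reliable dose is established. Test 0, 0.5, 1, 2 and 3 mM at that temperature and your working cell density. Keep the highest dose that reliably allows single colonies, then verify that it still cures a prion reporter.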